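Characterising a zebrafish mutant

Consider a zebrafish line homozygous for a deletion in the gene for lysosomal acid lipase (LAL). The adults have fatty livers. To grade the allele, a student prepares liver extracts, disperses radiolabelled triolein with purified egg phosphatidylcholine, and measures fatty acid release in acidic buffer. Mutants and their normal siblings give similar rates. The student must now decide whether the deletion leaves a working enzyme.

Calling this allele mild would confuse total acid hydrolysis with LAL activity. LAL performs poorly on droplets coated only with phosphatidylcholine (PC), because it depends on negatively charged phospholipids. Other acid lipases can then conceal even its complete absence.

Grade the allele on 300 µM triolein emulsified with 45 µM PC and phosphatidylinositol in a 3:1 molar ratio. Bis(monoacylglycero)phosphate may be included at 17 µM. Sonicate the dried lipids into 100 mM sodium acetate at pH 4.5, supplement with 5% fatty-acid-free albumin, and hold detergent constant. Assay each extract with and without the LAL inhibitor Lalistat 2 at 20 µM. The difference estimates LAL, and the remainder should be reported separately as an absolute rate. A null allele should leave almost no inhibitor-sensitive activity.

Evidence for complete masking is limited to mouse liver, so run both emulsions on the same fish extracts and confirm that the inhibitor works in normal siblings. The charged lipids should pull the genotypes apart. Thereafter, use PC alone only when the other lipases are the subject.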